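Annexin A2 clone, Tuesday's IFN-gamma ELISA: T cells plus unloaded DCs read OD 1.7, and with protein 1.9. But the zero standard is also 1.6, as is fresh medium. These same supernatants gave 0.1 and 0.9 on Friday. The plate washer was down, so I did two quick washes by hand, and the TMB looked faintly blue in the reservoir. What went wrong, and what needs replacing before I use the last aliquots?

This is ELISA background, since the zero standard is high too. TMB should be colourless, so yours was probably contaminated with HRP or oxidised. Two quick washes probably also left conjugate behind.

Replace the TMB and reservoir, and use a new plate, fresh wash buffer and fresh standard dilutions. The antibodies can stay. Wash five times with 300 µl, soaking for 30–60 seconds and blotting firmly, especially after HRP.

Before thawing the last aliquots, run just standards and blanks, looking for a zero around 0.1 or below. Colour in a substrate-only well implicates the TMB or plasticware. If only the fully processed blank stays high, remake the block and diluent and check the conjugate dilution.

Discard Tuesday's readings. Friday's stand if that plate's controls were good.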